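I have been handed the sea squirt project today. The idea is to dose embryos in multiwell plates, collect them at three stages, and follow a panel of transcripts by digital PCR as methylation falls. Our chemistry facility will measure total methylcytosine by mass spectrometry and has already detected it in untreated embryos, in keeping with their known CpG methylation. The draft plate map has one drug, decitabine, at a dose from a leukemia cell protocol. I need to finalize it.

Drugs like decitabine can poison invertebrate embryos while hardly touching methylation, and switching instruments does not change that. My whole time course could end up tracking damage.

I will make the first plates a pilot, adding GSK-3484862 around 5 µM, zebularine from 10 to 100 µM and solvent wells, repeated across three crosses. Mass spectrometry will give me each paired loss directly. I will keep the lowest dose that demethylates repeatably and leaves gastrulation and body plan intact. The drop may be slight, so its size and variability must set my number of crosses.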